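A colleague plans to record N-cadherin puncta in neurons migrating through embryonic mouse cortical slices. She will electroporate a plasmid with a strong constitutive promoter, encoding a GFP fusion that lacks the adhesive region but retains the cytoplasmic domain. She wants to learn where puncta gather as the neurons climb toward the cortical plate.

This is a dominant-negative design, which keeps zebrafish granule cells from joining migrating chains. Those cells do tolerate N-cadherin (Cadherin-2) that lacks EC2–EC4 and has a fluorescent protein instead of its tail. She should try both changes together, as neither is proven adequate alone. Tolerance can't be assumed in mouse neurons or with her promoter, so she must film bright cells beside separately labeled non-expressing neighbors, comparing departure and direction, with her original construct as the disruption control. If they stall or stray, she should try lower expression and retest. Puncta analysis waits until they match.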